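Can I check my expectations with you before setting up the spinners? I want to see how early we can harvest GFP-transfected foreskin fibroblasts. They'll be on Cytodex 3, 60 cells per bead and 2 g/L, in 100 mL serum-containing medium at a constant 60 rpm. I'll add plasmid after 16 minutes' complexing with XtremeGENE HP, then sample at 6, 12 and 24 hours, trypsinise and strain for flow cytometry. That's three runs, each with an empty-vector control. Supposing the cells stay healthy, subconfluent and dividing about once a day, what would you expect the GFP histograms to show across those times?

The timing is set by what has to happen before a cell turns green. Complexes must bind, be taken up and escape from endosomes, and the plasmid then has to reach the nucleus, which happens most readily during mitosis. Transcription, translation and GFP maturation add a few more hours. With cells dividing about daily, roughly a quarter will have passed through mitosis by 6 hours, half by 12 and most by 24, although only some of those will have received usable plasmid.

I did wonder whether constant stirring would stop the complexes attaching. For that, the flow would have to break them up or strip them from the cells. But 60 rpm is ordinary, fairly gentle mixing for a spinner this size, the complexes are formed before you add them, and the force on something that small is tiny. Mixing also keeps bringing them to the bead surfaces. It might shift the absolute efficiency somewhat, but it is the same throughout the run and wouldn't change the order of your time points, so I'd keep it as planned. The reagent is also meant to work in serum.

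The empty-vector samples should give a single autofluorescence peak at each time, which sets your gate. I can't give you a reliable final percentage, because that depends on the DNA dose and your particular fibroblasts, and a sizeable negative peak will probably remain throughout.

At 6 hours, I'd expect the GFP histogram to nearly overlap the control, with at most a small, dim tail. At 12 hours, there should be a clear right-hand shoulder. At 24 hours, you should have the largest and brightest positive population, spread broadly over a couple of decades or more. So 12 hours is probably your earliest convincing readout, and 24 hours is the best of the three for harvesting.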